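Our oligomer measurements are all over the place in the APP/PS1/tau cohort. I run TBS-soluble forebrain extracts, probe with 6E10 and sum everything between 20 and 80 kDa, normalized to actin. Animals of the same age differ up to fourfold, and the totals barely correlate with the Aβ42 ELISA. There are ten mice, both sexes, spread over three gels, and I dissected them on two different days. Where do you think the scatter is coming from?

I'd suspect the measurement first. 6E10 sees APP fragments as well as Aβ, and an anti-mouse secondary adds endogenous IgG at 25 and 50 kDa, so your 20 to 80 kDa sum needn't track Aβ42 at all. In order, I'd check:

1. Non-Aβ signal. Blood content varies between brains, especially with uneven perfusion. Run secondary-only and non-transgenic controls, then preclear with protein G or use directly labeled 6E10. Quantify bands individually, and check them with an APP ectodomain antibody. Mice expressing human tau can also give a band near 55 kDa, possibly 6E10 cross-reacting with tau. If you have one, leave it out of the sum until identified, and run a matched tau-only transgenic alongside, where it can't be human Aβ.

2. Gel and normalization effects. Transfer varies and actin saturates easily. Use a total protein stain and a dilution series to confirm linearity.

3. Dissection day. Time to freezing, regions included and spin conditions all matter. Standardize these, use protease inhibitors, and spin at 100,000 g for an hour to remove insoluble carryover.

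4. Real biology. Females often carry more amyloid in these models, but ten mice can't reliably separate sex from batch.

Start by plotting your existing values by gel, day and sex. Then rerun all ten in random order on one gel, with a duplicate for the secondary-only control. If the ranking changes, blame the blotting. If it holds and follows the secondary-only signal, it's IgG.

If scatter persists, use an oligomer-selective immunoassay on the same extracts. Standard Aβ42 ELISAs can under-read oligomers, so even good measurements may correlate imperfectly.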